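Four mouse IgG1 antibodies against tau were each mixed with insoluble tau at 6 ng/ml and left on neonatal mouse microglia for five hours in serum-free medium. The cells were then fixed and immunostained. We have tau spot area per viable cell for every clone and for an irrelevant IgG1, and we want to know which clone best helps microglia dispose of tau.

Stained tau equals what entered minus what was degraded. Fcγ receptor engagement speeds lysosomal degradation, so an effective IgG1 can leave roughly half the control signal. Without engagement, complexes apparently still enter but persist, giving about double. Ranking by brightness can therefore reverse the true order.

It follows that you should score lowering. Subtract background, calculate R = candidate signal/isotype signal, and rank by 1 − R. Because blocked entry or masking also dims cells, confirm that an effectorless D265A version makes tau rebound. The evidence is narrow, so verify this direction in your cultures.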